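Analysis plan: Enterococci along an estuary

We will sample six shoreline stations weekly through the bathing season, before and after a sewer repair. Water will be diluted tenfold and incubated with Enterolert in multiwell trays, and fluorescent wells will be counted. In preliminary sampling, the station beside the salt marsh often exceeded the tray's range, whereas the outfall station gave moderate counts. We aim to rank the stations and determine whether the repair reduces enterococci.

A ranking taken straight from fluorescence could name the wrong station as the worst and make a successful repair appear useless. Some other bacteria also light up these wells. If they are established at the marsh, they could dominate its trays all summer while the outfall's wells contain real enterococci. Blanks and further dilution would not identify them. We do not yet know whether this happens here, so every positive tray will be verified before disposal.

Collection. We will take roughly one liter per station and filter the excess for *Enterococcus* qPCR and selective plating.

Verification. Using random numbers, we will select ten fluorescent wells per tray, covering both sizes, or all of them if there are fewer. Their contents will undergo *Enterococcus*-specific PCR, with cultures handled at BSL-2. Complete agreement in n wells puts the one-sided 95% lower limit for the true-positive proportion at 0.05^(1/n), which is 74% for ten. No station's outcome will stand in for another's.

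Calculation. Trays with complete agreement will be reported as a dilution-adjusted most probable number (MPN), together with n. A single failure will trigger testing of all other fluorescent wells, and the MPN will be derived again from verified large and small wells. Failing that, the tray will be listed as unquantifiable. We will not multiply by the verified proportion, since MPN is not proportional to well count and saturated trays have no upper estimate.

Discrepancies. PCR-negative wells will be subcultured, their colonies retested, and recurrent nontarget organisms identified by 16S rRNA gene sequencing. Saturated trays with negative plates and infrequent qPCR detections will suggest interference. DNA detected without growth may represent dead or nonculturable cells.

Interpretation. Only verified values will enter the ranking and the before-and-after comparison. Preliminary readings without retained trays will remain presumptive, and those stations will be resampled before the repair. Interference alone will not be taken as evidence of clean water.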